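At a glance, I'd have taken the slow start of human UDP-glucose dehydrogenase for a property of the enzyme. In fact, when made in bacteria, it carries a host metabolite resembling its natural inhibitor. It is inhibited before anyone adds anything, and needs an alkaline borate wash to free it.

My immunology reading has a similar twist. Self-reactive T cell receptors can respond scarcely more to cells fed their target protein than to unfed cells, probably because those cells display pieces of their own copy. Both times, "nothing added" gets mistaken for "nothing there", and the addition is undervalued.

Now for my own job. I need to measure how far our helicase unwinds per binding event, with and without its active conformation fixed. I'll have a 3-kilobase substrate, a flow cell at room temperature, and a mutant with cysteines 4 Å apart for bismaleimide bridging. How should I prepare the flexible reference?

Simply omitting the bridge would give me the equivalent of unfed cells. Those cysteines could bond directly, and I'd credit a flexible enzyme with long runs that really belong to a locked one. Nor can I copy the one-off borate wash, because a disulfide may return once reductant is flushed out.

I should expect the untreated mutant to act locked, even in 10 mM DTT. Inhibition appears above about 50 mM in one helicase, but that's in amplification, and the disulfide is inferred, so I need my own threshold.

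I'll reduce one portion, remove the reductant and crosslink immediately. Then I'll titrate it beside untreated mutant and wild type over 0–150 mM fresh DTT, initially allowing 30–60 minutes at pH 8. Opening a disulfide should shorten only the untreated mutant's runs. The lowest concentration that gives the full selective drop goes into every flow-cell buffer, for both samples.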